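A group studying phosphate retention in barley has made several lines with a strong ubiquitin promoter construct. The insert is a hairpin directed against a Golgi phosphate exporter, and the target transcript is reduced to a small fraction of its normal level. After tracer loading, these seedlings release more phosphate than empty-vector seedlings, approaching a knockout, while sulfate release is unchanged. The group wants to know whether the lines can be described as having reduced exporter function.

Let M be the counts released into the medium and T the counts left in the tissue. The label present after washing is M + T, so fractional efflux is F = M/(M + T).

Over a short interval, write F approximately as B + S + P. Here B is normal release, S is extra secretion of phosphate apparently stranded in the Golgi, and P is release through exporter misplaced at the cell surface.

Losing exporter activity raises S. Strongly overproducing the exporter can remove S while probably introducing P. One measurement cannot separate two unknowns, which is why high efflux in an overexpressor is ambiguous and complementation must be judged at native expression.

In these barley lines, however, the strong promoter drives a hairpin, and exporter expression has fallen. No excess protein is being made, so P can be dropped. The empty-vector seedlings supply B, leaving S ≈ F(hairpin) − F(empty vector).

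Calculate that difference at matched times across independent lines. A reproducibly positive value, with sulfate release unchanged, supports the usual conclusion that exporter function is reduced.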